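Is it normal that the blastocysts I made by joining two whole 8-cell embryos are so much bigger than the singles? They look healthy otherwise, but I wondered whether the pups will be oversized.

Yes, that is completely normal, and the pups should be the usual size. You started with twice as many cells, and they keep dividing and cavitate on roughly their normal schedule, so you get a blastocyst with about double the cell number.

The embryo corrects its size soon after implantation. Double embryos slow their net growth around the egg cylinder stage, and by about the start of gastrulation they are close to the size of singles. Birth weight then depends mostly on the usual things, such as strain and litter size.

There is no need to change your method, and I would go ahead as follows.

1. Choose aggregates that have formed one smooth blastocyst with a clear cavity and a single ICM, usually after 24 to 30 hours. Well-integrated compact morulae are also fine to transfer, and a few excluded cells do not matter.

2. Use a transfer pipette slightly wider than the embryos, and try it on one before loading the rest. Without a zona they are sticky and easily squashed, so rinse the pipette with medium containing BSA first. A blastocyst that collapses during handling will usually re-expand.

3. Transfer about six to eight per uterine horn into females at 2.5 days of pseudopregnancy. Count each aggregate as one embryo, since it makes one implantation site.

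4. Expect birth about 17 days after transfer. If a female carries only one or two pups, they can grow large and be delivered late, but that comes from the small litter. If you are short of aggregates, add carrier embryos of a distinguishable coat colour, and have a foster mother available in case a caesarean is needed.

When the litters arrive, don't be surprised by an excess of males. About half of your pairs will combine an XX with an XY embryo, and most of those develop as males.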